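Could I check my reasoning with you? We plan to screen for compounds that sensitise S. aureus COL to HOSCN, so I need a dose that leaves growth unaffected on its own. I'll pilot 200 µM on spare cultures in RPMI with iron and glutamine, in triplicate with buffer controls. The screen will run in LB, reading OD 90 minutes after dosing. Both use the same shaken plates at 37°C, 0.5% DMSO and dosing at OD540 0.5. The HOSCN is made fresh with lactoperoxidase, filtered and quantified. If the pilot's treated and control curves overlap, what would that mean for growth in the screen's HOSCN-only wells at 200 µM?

The pilot predicts the screen only if 200 µM gives the cells a similar exposure in both media. DMSO scavenges some oxidants, but it reacts poorly with HOSCN and is matched anyway. Filtration, assuming it retains the lactoperoxidase, stops further production in the wells, so neither should separate the two experiments.

The nutrients could also consume your oxidant. HOSCN strongly prefers reduced thiols, however, and RPMI supplies mainly cystine with only a few micromolar glutathione, while much of the thiol in autoclaved LB will already be oxidised. Some loss in LB is plausible, but I wouldn't count on the wholesale quenching expected with HOCl. Nor would I rely on richer nutrition for protection, since a brief arrest opens a larger OD gap when controls are growing quickly.

The difference I can't dismiss comes from RPMI's bicarbonate. In plates shaken in air, standard RPMI loses CO2 and can drift towards pH 8, whereas LB starts near 7 and is likely to be neutral or slightly acidic at your dosing density. HOSCN has a pKa around 5, so most of it is the anion in either medium, and the small uncharged fraction is what crosses membranes readily. One pH unit lower means roughly ten times more of that form at the same measured concentration. HEPES or a CO2 supply would narrow the gap, but even pH 7.4 against 6.9 gives about threefold. Your pilot could therefore be a considerably gentler challenge than your screen.

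Overlapping curves would show that COL tolerates 200 µM in that RPMI, and I would still expect the HOSCN-only wells in LB to lag behind their controls at 90 minutes. That inhibition is more likely than not, though consumption by LB could offset it. I am much surer that the pilot cannot establish your screening dose. Run it in the screen's LB instead, as a twofold series down from 200 µM, and take the highest dose that tracks the buffer control.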